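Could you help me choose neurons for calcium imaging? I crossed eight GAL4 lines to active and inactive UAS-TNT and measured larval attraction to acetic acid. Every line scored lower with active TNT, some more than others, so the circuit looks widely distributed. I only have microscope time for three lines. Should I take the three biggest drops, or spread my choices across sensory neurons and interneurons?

Wait before choosing, because all eight drops share one active-TNT stock. That strain may weaken attraction without a driver, which inactive TNT cannot reveal. This is not established for your odor, so test it.

Cross both TNT stocks to your background strain. Find the lowest dose where those offspring and your inactive-TNT driver controls are strongly and similarly attracted, then retest everything together there. Keep only lines whose silenced larvae fall significantly below both their inactive control and driverless active TNT. Rank those for imaging by their drop after subtracting the driverless drop.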